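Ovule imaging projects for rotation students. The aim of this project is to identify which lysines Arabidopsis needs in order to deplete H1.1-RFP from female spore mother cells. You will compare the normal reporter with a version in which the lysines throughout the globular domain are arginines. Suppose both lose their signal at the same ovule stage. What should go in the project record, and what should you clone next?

This mutant packs many substitutions into the folded domain. Such an H1.1 block is depleted like wild type here, although one of its substitutions alone causes persistence.

1. Record the domain as unresolved, because normal depletion does not exclude its lysines.
2. Rank them by ubiquitination evidence, so that the likeliest come first.
3. Mutate about six to arginine, which preserves charge but cannot accept ubiquitin.
4. Score several independent lines blind beside wild type, because lines vary.
5. Split a persisting set into the suspected site alone and the rest, and pursue whichever persists.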